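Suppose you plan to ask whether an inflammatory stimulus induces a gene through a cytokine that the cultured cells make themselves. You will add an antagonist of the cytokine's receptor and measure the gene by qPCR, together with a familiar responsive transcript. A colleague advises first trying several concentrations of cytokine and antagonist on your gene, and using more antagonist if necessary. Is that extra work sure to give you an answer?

Yes, it will tell you whether the antagonist blocks the cytokine's induction of your gene at the doses tested. It is not sure to find a dose that does.

Without that work, you can mistake failed blockade for independence. In primary human proximal tubular cells given IL-1β, anakinra can lower IL-1β mRNA about tenfold while Fas mRNA stays almost fully induced. Fas needs only about 40 pg/ml IL-1β for a nearly maximal response, whereas IL-1β mRNA keeps climbing at higher doses. The probable explanation is that the signal escaping the antagonist still saturates Fas. For other cells and genes, find out directly, as follows.

1. Choose a recombinant cytokine dose that fully induces your gene and covers the exposure expected in your experiment. Allow a margin, because supernatant measurements can understate what cells encounter.
2. Treat cultures with vehicle, antagonist alone, cytokine alone, and cytokine plus antagonist.
3. Judge blockade on your own gene. This is the decisive step, since a large fall in the familiar transcript can coexist with no fall in yours.
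4. If your gene returns to near baseline, keep that antagonist dose. An unchanged response to your stimulus then argues against a need for the receptor, although it does not exclude the cytokine.
5. If your gene stays induced, dilute the cytokine to locate the gene's responsive range. Repeat the four treatments with higher, nontoxic antagonist doses, and accept one only if it works at the exposure chosen in step 1. Raising the dose is unproven even for Fas, and cannot stop induction that bypasses the receptor.
6. In either case, test the cells' own cytokine by knockdown with a rescue control. Aim for thorough depletion, since a remnant could keep a sensitive gene induced.

Until the antagonist passes on your gene, report any failure to inhibit the stimulus as inconclusive.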